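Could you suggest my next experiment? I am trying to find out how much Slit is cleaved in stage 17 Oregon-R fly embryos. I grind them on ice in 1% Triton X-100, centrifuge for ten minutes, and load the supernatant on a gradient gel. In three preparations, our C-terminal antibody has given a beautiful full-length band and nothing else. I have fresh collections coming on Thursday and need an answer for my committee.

Most people would add protease inhibitors and load more lysate. Neither recovers a fragment thrown away with the pellet, so another blank would still say nothing about the extent of cleavage.

First, reprobe for the N-terminal fragment at roughly 150 kDa, which indicates that cutting occurred. Look for its partner at two positions. Depending on the lab, it is plain near 80 kDa without collagenase or barely ever visible until collagenase reveals it near 40 kDa. The disagreement is unexplained, so see what holds at your bench.

If both are missing, do this on Thursday:

1. Dissociate about 75 embryos in 500 µL M3 medium using about six loose Dounce strokes, without twisting.
2. Spin for five minutes at 4,000 × g and save the medium.
3. Wash the cells and resuspend in 20 µL PBS. Add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside an enzyme-free sample.
4. Spin again for seven minutes. Blot supernatants, lysed pellets, medium, and a hot-SDS extract of your usual Triton pellet.

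A band unique to digestion would fit matrix retention, as long as collagenase does not produce it from soluble full-length Slit.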